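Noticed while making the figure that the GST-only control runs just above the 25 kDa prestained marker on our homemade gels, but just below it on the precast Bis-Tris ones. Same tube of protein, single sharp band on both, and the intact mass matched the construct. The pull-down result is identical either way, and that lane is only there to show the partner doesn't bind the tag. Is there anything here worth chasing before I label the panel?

No, there is nothing to chase. Prestained markers carry dyes that make their apparent sizes depend on the gel and running buffer, so the same marker band can shift by a few kDa between Tris-glycine and Bis-Tris systems. GST, at about 26 kDa, is close enough to land on either side of it. The intact mass confirms the protein, and the control does its job on both gels.

Label the lane "GST" and mark the ladder where it ran on the gel you show, using the manufacturer's apparent sizes for that buffer system if they are listed.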